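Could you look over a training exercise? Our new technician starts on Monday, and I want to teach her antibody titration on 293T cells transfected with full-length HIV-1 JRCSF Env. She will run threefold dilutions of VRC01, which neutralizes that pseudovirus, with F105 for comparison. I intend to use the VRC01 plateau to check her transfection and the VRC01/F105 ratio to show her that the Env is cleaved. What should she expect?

She should expect two low curves even if she does everything correctly. JRCSF expresses well on 293T cells and behaves as efficiently cleaved, but it barely stains with VRC01 or b12, despite being neutralized by both as a pseudovirus. Your checks would make a good transfection look failed and the Env look uncleaved.

Have her titrate 2G12 or PGT121 first. These bind outside the CD4 binding site and will show her how much Env is on the cells. Next, have her stain with PGT151 and F105 and compare each separately with that expression signal. Strong PGT151 and weak F105 binding support cleavage, and you can explain that this is indirect evidence.

For the VRC01 titration, give her JRFL, which stains strongly. If it has to be JRCSF, use the variant with aspartate in place of asparagine 197, which restores staining and leaves expression similar.

Keep wild-type JRCSF in the exercise beside JRFL so that she sees the contrast, and assess her transfection on the 2G12 curve.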